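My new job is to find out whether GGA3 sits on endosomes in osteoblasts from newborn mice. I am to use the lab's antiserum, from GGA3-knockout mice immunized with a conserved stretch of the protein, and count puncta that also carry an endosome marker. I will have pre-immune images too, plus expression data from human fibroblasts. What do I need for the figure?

Above all, I need matched osteoblasts lacking GGA3. It is tempting to assume that mice making GGA1 won't produce antibodies that bind it, but this kind of serum does bind GGA1 on denaturing blots. Whether that carries over to fixed cells is open, so my coverslips must answer it. Marker overlap can't separate proteins sharing a compartment, and pre-immune serum lacks whatever immunization induced.

The human data won't tell me what newborn mouse osteoblasts contain. If GGA3 is scarce, nearly every punctum could be a paralog. I'll blot my cells beside brain for all three GGAs, loading 25 µg of lysate and 2–8 ng of purified standards, adjusted to bracket the signals. I'll identify each band by which knockout removes it from brain.

Then, however clean the blot, I'll stain wild-type and GGA3-null osteoblasts identically and confirm by blot that GGA1 and GGA2 are unchanged. If the puncta go, the legend can say GGA3. Otherwise, it will say that the serum labels them and list the expressed paralogs as possible sources.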